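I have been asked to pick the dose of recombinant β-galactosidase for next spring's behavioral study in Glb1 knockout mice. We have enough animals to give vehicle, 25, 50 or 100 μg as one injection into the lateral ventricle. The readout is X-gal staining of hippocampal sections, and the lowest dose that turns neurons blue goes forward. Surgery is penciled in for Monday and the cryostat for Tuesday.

Tuesday is the first thing I need to change. A day after injection, the stain lies mainly around vessels, and hippocampal neurons need about two days to become positive. I could reject every dose, including ones that work. Rapid cerebrospinal fluid turnover tells me nothing about accumulation inside neurons.

I will collect all the arms on Wednesday, at 48 hours, and keep a few mice per dose until 72 to 96 hours. That later window is a precaution, since the timing evidence is thin and may not carry over to lower doses.

Can I afford to wait? The fraction of internalized activity left is 2^(−t/H). Taking the fibroblast half-life H as about nine days, I keep roughly three quarters at t = 4 days, though neurons may differ.

I will grade CA3 and the other neuronal layers apart from vessels, against wild-type and untreated knockout sections. Any dose that gives only vascular staining stays on my list until I have seen its later brains.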